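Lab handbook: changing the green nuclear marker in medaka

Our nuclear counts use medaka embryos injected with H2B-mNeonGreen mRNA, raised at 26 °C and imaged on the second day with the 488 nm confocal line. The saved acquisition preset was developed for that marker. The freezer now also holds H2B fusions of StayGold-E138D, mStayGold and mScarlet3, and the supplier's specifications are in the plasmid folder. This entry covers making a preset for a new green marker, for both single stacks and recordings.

A preset calculated quickly from the specifications is liable to underexpose the nuclei. Those values describe purified protein and omit how much folds, matures and survives in an embryo. Even a conservatively adjusted calculation can fall twofold short on power.

For orientation, with codon-optimised membrane markers in 24-hour zebrafish, mStayGold needs about the same 488 nm power as mNeonGreen, E138D needs about double, and mBaoJin also needs more. Their strength is resistance to bleaching. This evidence is limited to one confocal system, and our species, stage and fusion all differ, so measure before saving a preset.

1. **Match the constructs.** Use the same H2B tag and codon optimisation throughout, because either can alter expression.
2. **Include a reference.** Inject one-cell embryos with green mRNA and H2B-mScarlet3 mRNA together, starting from about 40 pg each. Otherwise a large injection looks like a bright protein.
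3. **Sample consistently.** On day two at 26 °C, acquire three fields from about 20 embryos per construct, including mNeonGreen. Fixed settings make the intensities comparable.
4. **Get one value per embryo.** Remove each channel's laser-off background, since offsets distort ratios. Divide mean green by mean red and average the fields, which are not independent. Compare constructs by Kruskal–Wallis and Dunn's tests.
5. **Calculate the power.** B is the candidate's mean ratio divided by mNeonGreen's, or 1 if they are indistinguishable. New power equals preset power divided by B, because signal scales with power below saturation.
6. **Inspect the result.** Confirm normal raw intensity and image quality. Give a dim marker the light it needs, especially in single stacks, where bleaching matters little.
7. **Test endurance for recordings.** Collect several hundred frames in triplicate at several powers and normalise to starting intensity. Compare at equal initial signal, since equal power favours dim markers unfairly.
8. **Log power after the objective and scanned area.** Scanning a quarter of the area quadruples average irradiance.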